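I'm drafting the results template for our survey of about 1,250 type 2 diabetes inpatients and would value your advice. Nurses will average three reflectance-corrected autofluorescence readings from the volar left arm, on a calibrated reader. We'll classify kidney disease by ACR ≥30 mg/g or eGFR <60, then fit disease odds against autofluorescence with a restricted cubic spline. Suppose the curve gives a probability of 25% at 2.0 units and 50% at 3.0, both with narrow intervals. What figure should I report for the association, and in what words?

A probability of 25% is odds of 1:3, and 50% is odds of 1:1, so the odds triple while prevalence doubles. Because a spline's slope can vary, that figure belongs to these two values and isn't a general per-unit effect. The survey measures existing disease, so I'd use the language of association and prevalence. Take the confidence interval from the model's contrast, state any covariates, and show the curve.

I'd write: "Skin autofluorescence of 3.0 versus 2.0 units was associated with threefold odds of kidney disease (**odds ratio 3.0**, 95% CI [lower to upper]), corresponding to estimated prevalences of 50% and 25%."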